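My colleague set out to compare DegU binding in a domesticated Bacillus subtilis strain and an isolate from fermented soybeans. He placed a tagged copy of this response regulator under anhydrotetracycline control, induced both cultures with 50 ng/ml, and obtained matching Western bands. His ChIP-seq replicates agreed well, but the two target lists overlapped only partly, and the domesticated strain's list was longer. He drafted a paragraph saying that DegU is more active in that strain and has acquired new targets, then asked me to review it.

Run both strains at low and high induction, with phosphorylation measured alongside, before keeping either claim. Matching bands can conceal a roughly fivefold difference in the phosphorylated fraction, and sites can go missing on either side. Some regulators even give more peaks when less phosphorylated, whereas others stop binding. I recommended the following work.

First, keep 50 ng/ml if its peaks are clean, add 200 ng/ml, and confirm by Western blot that DegU rises. Run cold, unboiled extracts from all four conditions on Phos-tag gels, with a heated control to identify the labile band. The phosphorylated fraction is shifted/(shifted + unshifted). Multiplying it by abundance suggests which strain needs more inducer, although this is not a validated normalization.

Next, process ChIP-seq replicates of all four conditions together, including uninduced and untagged controls. Extra inducer may rescue one strain's peaks while adding background in the other. Require enrichment above four and an irreproducible discovery rate below 0.05 throughout. Show each dose's list, and score a site as shared if both strains pass, even at different doses.

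Then replace the peak totals with site-by-site enrichment plots, one for promoters and one for other regions. Look for missing sites at a looser cutoff. Many faint peaks that strengthen with induction over identical DNA point to a global activity difference. Opposing trends in the two plots can also reflect phosphorylation. Persistently poor signal may warrant another dose.

Finally, map DegU in a DegS kinase-deficient mutant of the more phosphorylated strain. This check matters because other groups' results are mixed, and the two-dose evidence is correlational and limited to one regulator. Even absence at both doses could reflect phosphorylation, since induction may not close the gap and is untested for recovering sites favored by low phosphorylation. Examine remaining candidates for gene loss or promoter changes, and compare targets with degU mutant transcriptomes. High-dose peaks show capacity to bind, while weak low-dose peaks may reflect the strain's real physiology.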